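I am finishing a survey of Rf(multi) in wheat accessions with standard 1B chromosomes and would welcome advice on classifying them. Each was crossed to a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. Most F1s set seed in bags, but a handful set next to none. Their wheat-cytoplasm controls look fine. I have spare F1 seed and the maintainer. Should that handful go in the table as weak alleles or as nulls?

Use neither label until you have backcrossed them. An accession can give a practically sterile F1 and then restore normally one generation later, still with a single 1BS. Classifying now could therefore badly undercount your restorers. Your controls tell you that the failure depends on the cytoplasm, but they cannot tell you that the accession's 1BS is responsible.

First, sow the spare F1 seed and use those plants as females, with the maintainer supplying pollen. The progeny will keep the kotschyi cytoplasm, and any intact 1BS among them must have come from the accession.

Next, genotype the progeny with markers or by banding. Roughly half will be 1B + 1RS.1BL, and those are the ones to evaluate. The others lack 1BS and would drag down a family average.

Raise the selected plants together with your sterile tester, wheat-cytoplasm controls and plants carrying one dose of a proven restorer. Cover heads before anthesis and record seeds per spikelet plant by plant.

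Then make the deciding comparison, which is against the one-dose plants. They should give about two seeds per spikelet, where full fertility is about three. I would expect your doubtful families to reach that level, and those that do belong in the table as functional restorers.

Should a family stay sterile, take it through additional backcrosses and try the accession on a different tester before calling it nonrestoring. If you mean to use a particular hybrid, measure that combination too, since restoration can differ sharply between testers.

Please avoid selfing as a shortcut. Restorer-bearing pollen has the advantage in this cytoplasm, so the sterile quarter expected in an F2 can all but vanish.

Nobody knows why these F1s fail, though genetic background may contribute. The supporting evidence is thin and does not establish that all wheats restore, so report both generations for each accession.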